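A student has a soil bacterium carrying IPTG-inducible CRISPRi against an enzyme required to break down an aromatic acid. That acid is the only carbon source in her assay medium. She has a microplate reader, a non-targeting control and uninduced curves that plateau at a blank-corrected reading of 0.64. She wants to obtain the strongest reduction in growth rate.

A CRISPRi growth curve sums many cells that differ in knockdown, and each keeps its existing enzyme until it decays or is diluted by growth.

**1. When should she add IPTG, and why?**

She should add it in early exponential growth on the aromatic acid. Adding it at inoculation seems stronger, but may let weakly repressed cells dominate as the culture leaves lag. Waiting can make the minimum growth rate nearly twofold lower, provided about three doublings remain. She therefore needs log2(plateau OD / induction OD) to exceed three, which here means dosing below a corrected plate reading of 0.08.

**2. How should she run the plate?**

She washes an uninduced exponential preculture, dilutes it into assay medium at a cuvette OD600 of 0.1, and dispenses 180 µL per well. Plate readings will differ from cuvette readings, so she follows the plate's own curve every 15 minutes. Once ln(OD) starts increasing linearly, she adds 20 µL of tenfold inducer, such as 2.5 mM IPTG for 0.25 mM final. Uninduced wells receive water. She also includes induced non-targeting wells, wells induced at inoculation, and induced wells with glucose. She records for at least 24 hours in total, expecting no response for roughly 1.5 doublings. A very stable enzyme can require more than six.

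**3. How should she judge the outcome?**

She fits ln(blank-corrected OD) against time in short sliding windows, because a single fit or final OD can conceal the effect. She compares the post-induction minimum with the pre-induction rate and with the non-targeting control at similar density, which separates knockdown from substrate exhaustion. Rescue by glucose points to a catabolic block. The timing benefit rests on narrow evidence and its cause is unproven, so her wells induced at inoculation show whether it holds here. If neither timing slows growth, she should try stronger dCas9 expression.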